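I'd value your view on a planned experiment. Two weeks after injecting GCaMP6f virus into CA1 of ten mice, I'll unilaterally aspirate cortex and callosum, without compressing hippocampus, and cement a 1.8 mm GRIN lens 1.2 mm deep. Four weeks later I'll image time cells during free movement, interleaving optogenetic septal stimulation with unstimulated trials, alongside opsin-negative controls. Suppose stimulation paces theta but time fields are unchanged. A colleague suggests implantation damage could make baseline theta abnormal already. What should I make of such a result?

Our expectations about theta come largely from animals carrying only fine electrodes, so the question is whether your preparation keeps what that rhythm depends on. It needs the medial septum, its fibres through the fimbria and fornix, entorhinal and CA3 inputs, and intact CA1 layers.

Your surgery should largely spare these. A 1.8 mm lens removes a substantial piece of cortex and callosum, but at 1.2 mm it sits approximately on the hippocampal surface. You avoid compression, leave the other hemisphere intact and allow four weeks for acute inflammation to subside. To explain your result, damage would have to uncouple the imaged cells from septal influence while leaving both time fields and paceable theta. That is unlikely. A modest baseline shift is more conceivable, but it would be shared by the interleaved stimulated and unstimulated trials.

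Your opsin-negative mice address light effects, although they cannot test your colleague's suggestion because they also have lenses. Comparing theta at matched running speeds with electrode-only mice would answer it directly, but your main comparison does not depend on that.

I would take the result at face value: under these conditions, CA1 time fields are maintained when theta is driven at an imposed frequency, which argues that their timing is not set by the natural theta frequency. Routine histology showing intact CA1 beneath the lens is a reasonable safeguard. Keep the claim to pacing, since you will have altered the rhythm without testing whether time cells survive its absence.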